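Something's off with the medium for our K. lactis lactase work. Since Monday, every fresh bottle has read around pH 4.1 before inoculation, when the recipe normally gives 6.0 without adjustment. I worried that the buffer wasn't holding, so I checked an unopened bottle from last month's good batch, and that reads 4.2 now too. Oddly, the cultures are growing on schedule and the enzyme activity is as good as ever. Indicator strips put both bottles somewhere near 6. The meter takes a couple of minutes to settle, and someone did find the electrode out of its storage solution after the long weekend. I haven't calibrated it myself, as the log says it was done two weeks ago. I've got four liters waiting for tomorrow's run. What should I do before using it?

Check the meter and leave the medium unadjusted. The strips, normal cultures and identical shift in last month's batch all point to a dried-out electrode, and adding base could spoil four good liters.

Top up the electrolyte if it's refillable, then soak the electrode overnight in storage solution or 3 M KCl, never distilled water. Tomorrow, calibrate with fresh pH 7 and 4 buffers. You want a slope of about 95 to 102% and readings that settle within 30 seconds or so. Then measure an aliquot of the medium, and go ahead if it's near 6.0.

If the electrode is still slow or won't calibrate, replace it and borrow a meter. Failing that, the strips and normal growth are enough to run on. Warn anyone who has adjusted solutions with that meter since the weekend.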